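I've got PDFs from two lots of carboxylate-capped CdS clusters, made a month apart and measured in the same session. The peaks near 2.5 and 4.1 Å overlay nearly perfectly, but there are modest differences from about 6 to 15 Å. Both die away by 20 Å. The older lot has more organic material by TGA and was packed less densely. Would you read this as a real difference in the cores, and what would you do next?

It may well be real. CdS magic-size clusters have two isomers that share those first peaks and differ mainly at 5 to 17 Å. Even powders can switch, with cool storage favoring the one absorbing at 311 nm and warmth the one at 322 nm. This may not hold for your material, so check it, and rule out ligand scattering or background subtraction, given the extra organic material and looser packing.

I'd work through these in order:

1. Compare absorption spectra immediately after dissolving, and look near 8 Å in G(r) for a single feature (311 nm isomer) or a split one (322 nm). An exciton shift or new shoulder supports a real change. If so, match temperatures through drying, storage and measurement.
2. Reduce both again with identical Q limits, each lot's own composition and separately scaled capillary backgrounds. If reasonable scaling changes remove the difference, it's processing.
3. Subtract one F(Q) from the other. Differences concentrated below about 2 inverse angstroms suggest ligands or cluster packing, while oscillations extending well beyond 5 suggest the cores. Likewise, broad waves in the G(r) difference suggest organics, and sharp features suggest cadmium positions.
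4. If it's still ambiguous, gently wash a portion of the older lot without alcohols, which can switch the isomer, checking that its absorption survives, and remeasure with two capillaries per lot. Include the free acid and cadmium carboxylate as references.

If a sharp difference exceeds the variation between capillaries, fit core models to both. Measuring concentrated solutions against a solvent blank is a good fallback, since it removes powder packing from the comparison, but check absorption before and after.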